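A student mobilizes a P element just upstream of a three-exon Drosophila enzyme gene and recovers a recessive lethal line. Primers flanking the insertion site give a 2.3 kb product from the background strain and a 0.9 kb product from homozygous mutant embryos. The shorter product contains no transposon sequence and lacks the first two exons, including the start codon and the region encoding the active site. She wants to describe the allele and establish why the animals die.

**1. When does an excision line need sequencing well beyond the insertion site?**

It needs this when it has a phenotype but no obvious deletion, or when it will serve as a precise excision control. Such lines can carry an indel of a few bases 1–2 kb away, which a short read misses. The whole gene and at least 2 kb on each side of the site must then be compared with the parental chromosome.

**2. Does this student need that wider search?**

No. Her line has lost 1.4 kb, including the start codon and the sequence for the active site. That is enough to explain loss of the enzyme, so she has no apparently intact gene to account for. A further small change in the remaining exon would not alter her interpretation.

**3. How should she finish the work?**

She should proceed as usual, aligning the junction read to define both breakpoints and checking that the deletion spares neighboring genes. She can then report a deletion allele and test whether a wild-type transgene restores viability.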